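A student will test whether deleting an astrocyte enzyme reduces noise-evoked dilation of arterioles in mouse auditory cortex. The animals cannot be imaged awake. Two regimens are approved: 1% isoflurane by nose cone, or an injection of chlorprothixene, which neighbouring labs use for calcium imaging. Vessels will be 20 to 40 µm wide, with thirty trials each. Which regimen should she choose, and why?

Model answer: Either drug will reach the tissue whose movement is being measured. Suitability for recording neurons does not establish that vessels remain responsive, and a reduction can be detected only if controls have a response to lose.

Isoflurane's reputation as a vasodilator makes the injection tempting. However, chlorprothixene can suppress evoked dilation almost completely, despite near-normal wide-field calcium signals. Both genotypes would then look flat, and the enzyme could be wrongly dismissed.

She should choose 1% isoflurane, without chlorprothixene premedication. That dose widens resting vessels very little and leaves a delayed but full or enlarged response, with blunting reported above roughly 1.5%. She should use the same dose in both genotypes, wait for a stable diameter, and take the peak window from anaesthetised pilot traces. Because laboratories have obtained differing results, that pilot must also establish that wild-type dilation clearly exceeds variation in silent trials.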